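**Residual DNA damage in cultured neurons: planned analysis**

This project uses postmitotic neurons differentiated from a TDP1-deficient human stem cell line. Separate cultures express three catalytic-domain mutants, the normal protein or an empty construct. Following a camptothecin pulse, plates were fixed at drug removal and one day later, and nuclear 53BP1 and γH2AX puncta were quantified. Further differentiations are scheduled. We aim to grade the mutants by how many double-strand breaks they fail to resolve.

Grading on puncta alone could score a badly defective mutant as nearly rescued. These markers report one signaling pathway, and their joint disappearance may accompany repair in some genotypes yet conceal surviving breaks in others. Evidence for this is limited and may not extend to neurons, so we will test it directly.

**Coverage.** Every genotype, including both controls, will undergo neutral comet analysis. Mutants with few late puncta have the highest priority.

**Sampling.** At least three independent differentiations will supply untreated, washout and 24-hour samples with vehicle controls. Comets and imaging will use the same dose, piloted to produce clear tails without saturation. Apoptotic profiles will be tabulated separately.

**Outcome.** Excess damage, E, is mean tail moment with drug minus that with vehicle. Grades will follow E(24), accompanied by E(24)/E(0), and unresolved differences will receive equal grades.

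**Interpretation.** Discordant lines will be examined by premature chromosome condensation. Persistent tails and fragments will be reported as unrepaired breaks regardless of puncta. Baseline tails will be reported as no detectable excess, which does not establish complete repair.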